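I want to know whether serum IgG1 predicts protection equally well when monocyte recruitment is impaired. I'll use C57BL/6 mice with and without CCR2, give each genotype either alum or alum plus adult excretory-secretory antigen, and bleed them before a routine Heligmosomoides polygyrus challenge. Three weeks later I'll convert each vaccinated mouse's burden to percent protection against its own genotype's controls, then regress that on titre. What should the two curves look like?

Working backwards, each point needs 100 × (1 − burden / mean control burden). So the knockout curve depends on alum-only knockouts reaching day 21, and with our routine 200 larvae I should expect to lose them. They bleed into the intestine and die or need culling between days 7 and 9. Failed wound repair might explain that, or unchecked inflammation might. Their vaccinated counterparts live and clear the lumen, so I'd have numerators near zero and no denominator.

My first job, then, is a survival pilot. I'll challenge a few knockouts from each treatment at the full dose, co-housed with wild-type littermates. I'll set humane endpoints beforehand and watch for fourteen days, most intensively from day 6 to day 10. If wild types sicken, I'll investigate the inoculum and colony. If only infected knockouts bleed, I'll treat the affected arms as ones I may lose.

Provided the trouble is limited to unvaccinated knockouts, I'll compare raw burdens between the vaccinated genotypes. Wild types on alum will tell me that the larvae were infective. I must also search the intestinal wall for live worms before calling any animal clear.

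Could I recover a baseline? I could try harvesting all arms at days 5–6, but that tells me about establishment, and my question concerns expulsion. A smaller inoculum throughout might permit late counts, so it would get a separate pilot. I won't normalise to one or two survivors, who may be unrepresentative.

Clodronate is no easy way round this, as haemorrhage can kill roughly two in three challenged mice even after vaccination. If I ever add it, I'll pilot uninfected depleted animals as well, to see whether treatment alone makes them ill.

I'm dropping genotype-specific percent protection. The figure will show titre against raw burden in vaccinated mice, with survival for every arm beside it.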